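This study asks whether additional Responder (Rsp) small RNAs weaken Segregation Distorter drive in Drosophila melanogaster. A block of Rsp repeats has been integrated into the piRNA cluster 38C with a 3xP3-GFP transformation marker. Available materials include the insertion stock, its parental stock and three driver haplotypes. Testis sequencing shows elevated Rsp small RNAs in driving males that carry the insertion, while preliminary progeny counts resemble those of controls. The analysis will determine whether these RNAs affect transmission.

**Primary allele.** Inference will rest on the insertion after GFP removal. A strong promoter within a cluster can conceal an effect despite verified overexpression, and neither extra reads nor extra progeny can rule this out. Evidence is limited to one construct and the mechanism is unknown, so interference will be tested directly.

1. **Excision.** A loxP-flanked marker will be removed by crossing to Cre, recovering GFP-negative chromosomes and segregating Cre away. If the sites are absent, the allele will be edited or rebuilt. PCR must confirm loss of GFP and retention of Rsp.

2. **Comparisons.** Parental, marked and marker-free chromosomes will share a genetic background. Testis small RNAs will be sequenced from every assayed genotype. Because insertion may reduce host cluster output, we will examine that output and include a marker-free empty insertion.

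3. **Transmission.** At least ten males per genotype will be scored. For a male with D driver and N non-driver offspring, corrected transmission is D/(D + wN). The viability term w is the driver to non-driver ratio among offspring of heterozygous females, in which sperm killing does not operate.

4. **Independent support.** We will attempt to raise RNAs from native Rsp by Kipferl knockout. Whether this works in testes is unresolved, and increases in ovarian piRNAs or RT-qPCR signal do not establish it. Weakened drive will count as support only if replicated sequencing shows more Rsp small RNAs in testes of the assayed genotype. Since other repeats are affected, the knockout cannot suffice alone.

5. **Haplotypes.** Each driver will be tested separately and checked for Rsp small RNA depletion against a non-driving control of matched repeat copy number. Drivers that do not deplete the RNAs may not respond.

**Interpretation.** Suppression seen only after excision, with agreement from the native locus, will be reported as probable masking by the marker. Unchanged drive despite marker-free overexpression will be reported as negative for that dose and haplotype only.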